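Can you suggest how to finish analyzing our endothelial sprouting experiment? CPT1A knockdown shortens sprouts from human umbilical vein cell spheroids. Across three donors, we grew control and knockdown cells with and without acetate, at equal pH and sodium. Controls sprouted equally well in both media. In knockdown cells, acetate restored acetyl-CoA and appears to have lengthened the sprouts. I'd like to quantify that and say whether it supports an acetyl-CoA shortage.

You can use the standard rescue comparison. Trouble arises when a supplement causes the defect on its own, as 5 mM acetate can during airway differentiation, because it then conceals any benefit of replenishing acetyl-CoA. Your controls sprouted just as well with acetate, so that concern does not apply.

Measure total sprout length per spheroid with the labels hidden. Average within each donor and condition, then take logs. Call the resulting means V for control, I for knockdown and B for knockdown with acetate. Report (B − I)/(V − I) as the share of the defect reversed. Give a donor-paired confidence interval for B − I, and show all four groups.

A clear increase, together with your metabolite data, supports the idea that acetyl-CoA shortage contributes to poor sprouting, although it does not identify the compartment involved. You need no further titration to say so. Experience with acetate is mixed across labs and cell types, so recheck the supplemented controls if you change dose or medium.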